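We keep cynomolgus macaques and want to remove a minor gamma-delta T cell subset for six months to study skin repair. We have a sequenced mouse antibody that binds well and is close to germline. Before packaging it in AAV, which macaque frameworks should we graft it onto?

Pilot the mouse variable domains unchanged. Grafting risks affinity, and fears of rejection draw heavily on highly mutated HIV antibodies, which can overstate your risk. Use macaque IgG1 constant regions with LS half-life substitutions and three miR-142 target sites in the 3′ untranslated region. Give seronegative animals intramuscular AAV9 at 3 × 10^12 genome copies/kg without immunosuppression. This design can deplete cells for months, but support comes from one antibody in rhesus, so verify durability in your species. Reconsider grafting if anti-drug antibodies climb while serum antibody collapses and targets return.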